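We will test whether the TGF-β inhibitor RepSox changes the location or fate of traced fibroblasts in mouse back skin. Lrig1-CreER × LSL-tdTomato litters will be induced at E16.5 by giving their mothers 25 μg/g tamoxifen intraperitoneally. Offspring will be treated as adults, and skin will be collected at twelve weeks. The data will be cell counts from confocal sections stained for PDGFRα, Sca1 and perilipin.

**Baseline.** Without RepSox, we expect tdTomato in the upper dermis, dermal sheath, reticular layer and occasional Sca1+ cells of the adipocyte layer. Depth of label alone will therefore justify neither excluding a mouse nor claiming a drug effect.

**Groups.** RepSox and vehicle animals will be induced identically. Three never-induced mice of matching genotype, age and hair cycle stage will serve as negative controls.

**Measurements.** The mouse will be the unit of analysis. In every dermal compartment, we will divide the number of tdTomato+ PDGFRα+ cells by the number of PDGFRα+ cells, recording sheath and reticular fibroblasts separately. Because RepSox produces labelled adipocytes, red perilipin+ cells will have their own tally. Pooling them with neighbouring stroma would mix that response with baseline label.

**Comparisons.** Within each compartment, the vehicle mean minus the never-induced mean will estimate the label caused by induction. The RepSox mean minus the vehicle mean will estimate the treatment effect. We will attribute a change in distribution or adipocyte labelling to RepSox only where that second comparison supports it.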